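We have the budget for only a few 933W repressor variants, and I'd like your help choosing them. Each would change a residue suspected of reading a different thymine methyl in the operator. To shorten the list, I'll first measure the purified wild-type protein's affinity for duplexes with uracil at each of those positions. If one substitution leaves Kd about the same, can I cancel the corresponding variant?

That rule could discard a useful variant. This operator has a position where uracil preserves nearly full affinity despite a strikingly different bound footprint, and where methylcytosine outbinds cytosine by a factor of about five or more.

Wherever uracil does little, measure wild-type Kd for C:G and 5-methyl-C:G duplexes in parallel. Comparing DNase I patterns with and without repressor is also a feasible way to seek altered complexes. A clear gain from the methyl won't establish a contact with your residue, but it does support recognition, so keep the variant whenever you see one.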